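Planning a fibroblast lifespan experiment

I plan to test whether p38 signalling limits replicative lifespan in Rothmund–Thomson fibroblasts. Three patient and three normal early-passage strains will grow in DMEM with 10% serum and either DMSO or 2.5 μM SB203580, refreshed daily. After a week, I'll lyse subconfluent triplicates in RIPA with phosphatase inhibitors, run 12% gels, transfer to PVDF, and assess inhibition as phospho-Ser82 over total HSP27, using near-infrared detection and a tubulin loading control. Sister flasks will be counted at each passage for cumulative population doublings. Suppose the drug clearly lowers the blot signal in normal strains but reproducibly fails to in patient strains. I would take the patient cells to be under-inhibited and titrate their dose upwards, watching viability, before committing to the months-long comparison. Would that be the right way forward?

The blot sits two steps away from the drug: SB203580 inhibits p38, p38 activates MK2, and MK2 phosphorylates HSP27. Before raising the dose, we need to ask what else could leave Ser82 phosphorylation unchanged in patient cells.

Inactive drug or a failed assay is unlikely, because the normal strains respond and the medium is refreshed daily. Differences in HSP27 abundance are largely handled by dividing by total HSP27, and harvesting subconfluent cells limits density effects. Genuine under-inhibition remains possible, through greater drug efflux or stronger pathway activity, although we would usually expect at least a partial fall at 2.5 μM.

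The harder problem is that Ser82 is not exclusive to MK2. Other kinases, notably protein kinase D, can phosphorylate it, and protein kinase D responds to oxidative stress, which is plausible in Rothmund–Thomson cells. Their p38 could therefore be fully inhibited while another kinase maintains the signal. The normal strains cannot exclude this, because the responsible kinase may differ with genotype. Alternatively, if the patient signal is already near background, there may be little to suppress.

In either case, titration would chase a signal that p38 does not control. As we approach roughly 10 μM, effects on other kinases become more likely, and these can alter proliferation without killing cells. Viability would look reassuring while the lifespan comparison confounded genotype with dose.

I am fairly confident that escalating on this blot alone risks misleading us, although the cause remains uncertain. We should hold at 2.5 μM and add one check, briefly challenging patient and normal cells with anisomycin, with and without drug, and blotting for MK2 activation by its phosphorylation and mobility shift. If the drug blocks that response in both groups, we keep the common dose and treat the persistent Ser82 signal as probably independent of p38. Only if MK2 activation escapes in patient cells should we titrate upwards, using that readout.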